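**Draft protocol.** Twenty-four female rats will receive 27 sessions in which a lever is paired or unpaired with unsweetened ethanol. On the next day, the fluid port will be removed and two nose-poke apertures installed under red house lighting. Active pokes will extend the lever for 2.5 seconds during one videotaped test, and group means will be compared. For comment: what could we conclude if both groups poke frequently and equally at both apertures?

**Comments.** The draft takes one group average at the very start of learning. Such a snapshot can overlook an effect that arrives late, and dilute one carried by a few individuals. Here, equal means could conceal rats that would go on to work for the lever, so "no conditioned reinforcement" would be premature.

With ethanol cues, preference can be missing at first, present in only some later tests, and confined to sign-trackers, which engage the lever during training. High, equal counts wouldn't prove masking by novelty either, since gradual learning could also explain a delay. Experience differs among laboratories, with food cues commonly effective in one session, so establish the timing locally:

1. Identify sign-trackers at the end of training.
2. If you habituate, deliver neither lever nor ethanol, and don't count on it to secure a first-test effect.
3. Test without reward on four consecutive days, for 30 minutes from the first active poke, stopping at 60 minutes if there is none.
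4. Analyse group, aperture and session together, with prespecified, corrected comparisons that include sign-trackers versus other paired rats.
5. Plot both apertures for every session before accepting a null, because preference may emerge and then fade.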